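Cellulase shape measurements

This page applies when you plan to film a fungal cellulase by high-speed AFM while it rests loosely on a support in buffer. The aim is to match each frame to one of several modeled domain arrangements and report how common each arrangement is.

1. Fit a few hundred known-state simulations with and without realistic scan-line jitter. Motion between lines more than halves static fitting's exact-state accuracy in simulated membrane-complex images, so cellulase is at risk.
2. Retain fitting if your distinctions survive, because training is expensive. Expect similar arrangements to suffer first.
3. Otherwise, train a joint classifier and denoiser on line-jittered simulations covering your distortion, since much larger displacements defeat it.
4. Verify it on held-out trajectories and two known-state samples, because the system is new.
5. Report its states, then fit orientation to the denoised images.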